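A mouse's knees can light up on a PET scan days after it receives cells tagged with radioactive zirconium. Much of that signal is metal spilled by dying cells and deposited in bone. A metal-binding drug, given throughout, helps the animal excrete it.

In a secretion assay, each cell sits in an open particle that captures its antibodies. Antibody straying during loading coats other particles and falsely credits their occupants, unless a soluble blocker catches it first. Both methods suffer because the detected molecule persists away from its origin.

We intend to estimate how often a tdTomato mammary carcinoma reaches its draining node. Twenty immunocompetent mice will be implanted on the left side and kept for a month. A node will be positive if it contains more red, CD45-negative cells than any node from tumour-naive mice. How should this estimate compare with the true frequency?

Presence is being judged from a durable tag, against controls that never met its source. When a tag can be shed and captured, such controls miss the resulting background entirely. The parts match as follows.

- Shed tdTomato corresponds to the spilled metal and the straying antibody.
- Lymph carries it, as blood and loading medium carry them.
- Follicular dendritic cells (FDCs) hold it, as bone and capture particles do.

False positives will therefore push the estimate upwards, by an unknown amount. No comparable intercepting treatment is established here, so the correction comes during scoring.

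Remember that FDCs in immunocompetent mice become tdTomato-positive without any metastasis, and are themselves CD45-negative. Take nodes at matched primary tumour sizes and examine at least three separated levels. Use IgD to find follicles and CD21/35 to find their FDC networks, and discount signal there and specks within macrophages. Accept only intact, nucleated cells filled with reporter, and re-examine any positive node whose signal lies solely in follicles.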